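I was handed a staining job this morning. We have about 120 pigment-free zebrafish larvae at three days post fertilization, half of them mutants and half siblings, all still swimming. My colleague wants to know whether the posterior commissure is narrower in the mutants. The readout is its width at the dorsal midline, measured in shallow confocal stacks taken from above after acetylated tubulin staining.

A rushed measurement could mistake a tilted head or weak staining for a narrow commissure, so both groups need identical handling and level mounting.

Do I also need to get the brains out? With this many larvae, I should settle that before fixing. From three days onward, the eyes, jaw and gills conceal ventral and lateral structures. If those were my targets, I would face about ten hours of dissection, and I would choose 2% trichloroacetic acid followed by collagenase so that the brains could be swirled loose in bulk. However, I am measuring at the dorsal midline from above. The commissure lies close under the skin there, with none of those organs in the light path. Nothing needs removing, so ordinary whole-larva staining will do.

I will anesthetize the fish and fix them overnight at 4°C in 4% paraformaldehyde, keeping the groups in separate coded tubes. After several washes in phosphate-buffered saline with detergent, I will permeabilize them using our routine proteinase K treatment for this age, refix briefly and wash again. I must time that treatment equally for all tubes, because it affects how well the antibody gets in.

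Then I will block for an hour in goat serum and bovine serum albumin, and leave the larvae in anti-acetylated tubulin overnight in the cold room. Thorough washes come next, followed by a night in fluorescent secondary and another round of washes. A few larvae will go without primary so that I can judge background.

For imaging, I will embed them in low-melting-point agarose with the top of the head facing the objective, using the two eyes to check that each is level. I will keep the confocal settings constant and confirm that neighboring tracts are well stained. Finally, I will record one midline width per larva, decode the tubes and compare the groups.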